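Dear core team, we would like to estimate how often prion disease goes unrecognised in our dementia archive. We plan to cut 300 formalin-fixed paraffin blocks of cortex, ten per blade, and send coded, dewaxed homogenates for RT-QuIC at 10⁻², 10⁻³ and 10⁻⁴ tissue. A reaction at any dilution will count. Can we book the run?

Your rule gives every sample several chances to score. When a condition is rare, even occasional false signals can then outnumber real ones.

Dewaxed negative brain can react at 10⁻² and 10⁻³, although laboratories differ and nobody knows why. One true case could also contaminate the blocks cut after it. Both would inflate your prevalence.

Before booking, please arrange to trim each block with a new blade and sample it with a second. Send dozens of matched negatives and some known positives, weak ones included, for titration. We will ask for clean recuts of anything suspect, because carry-over can survive a simple rerun. With that excluded, we will score the survey at the single dilution that separates the controls best, starting from 10⁻⁴ tissue (1:1,000 of a 10% homogenate). Samples reacting only at heavier loads should go for immunohistochemistry before you count them.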